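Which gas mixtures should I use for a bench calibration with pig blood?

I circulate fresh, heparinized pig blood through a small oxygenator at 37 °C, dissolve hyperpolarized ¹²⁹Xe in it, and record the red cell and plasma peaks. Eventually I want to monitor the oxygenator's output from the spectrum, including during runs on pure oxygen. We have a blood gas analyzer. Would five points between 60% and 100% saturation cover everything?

A curve ending where saturation reaches 100% could misread all your pure oxygen runs. It assumes that the peak stops moving there. In living pigs, the red cell shift appears to drop a further 2 ppm or so as arterial oxygen pressure goes from around 200 to 400 mmHg. Even the direction is opposite to that in human blood.

Make measured oxygen pressure (PO₂) your horizontal axis. Keep the low points, then add others near 150, 250 and 400 mmHg and at your circuit's maximum. Mix up their order, hold temperature and pH steady, and sample the equilibrated blood just before each spectrum. Set the fitting ranges from your own data, since a window around the human 218 ppm may miss the peak.

Track the distance between the red cell and plasma peaks too, because reference drift cancels in that difference. Try both a line and shift = a − b × ln(PO₂), and test them on another pig's blood.

The evidence in animals is sparse and the mechanism is unproven, so let your high-pressure points decide whether isolated blood plateaus.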